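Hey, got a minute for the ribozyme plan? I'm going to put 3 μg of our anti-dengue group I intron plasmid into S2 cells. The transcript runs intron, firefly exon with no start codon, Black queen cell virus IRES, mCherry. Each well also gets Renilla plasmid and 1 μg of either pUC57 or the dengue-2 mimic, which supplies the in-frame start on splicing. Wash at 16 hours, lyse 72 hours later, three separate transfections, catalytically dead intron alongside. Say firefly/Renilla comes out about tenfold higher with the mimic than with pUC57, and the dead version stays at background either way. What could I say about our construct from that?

I'll start with what could make firefly light here. The exon has no start codon, so it needs to acquire one, and the intended route is splicing onto the mimic RNA. Could I get the same rise from leaky initiation, plasmid recombination or the mimic's promoter pulling Renilla down? Any of those would have to supply most of a tenfold change, and each should act on the dead intron too, assuming it keeps the same targeting sequences and reporter. Since that stays at background with or without the mimic, I can't make those explanations work. Splicing after lysis doesn't help either, because the product would still need translating.

Next I wonder about the IRES-mCherry tail. A structured addition could change the transcript's lifetime, folding or translation. But a whole firefly coding sequence separates it from the intron, and the same tail is present with mimic, with pUC57 and in the dead control. It might shift the absolute light output, or even the exact fold change, but to mislead me it would have to create a signal that needs both the target and an intact catalytic core without any splicing. I see no plausible route to that. The IRES also sits downstream of firefly, so initiation there makes mCherry. And since the tagged transcript is the construct we want to know about, its activity with the tail attached is the relevant measurement.

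So I'd say our construct is active in S2 cells: it gives target-dependent, catalysis-dependent firefly expression about tenfold over the no-target control, which is good evidence that it trans-splices onto the dengue-2 mimic and makes a translatable, in-frame product while carrying IRES-mCherry. Sequencing an RT-PCR product across the junction would confirm the exact splice site. The tenfold figure describes reporter induction, so the fraction of target spliced and activity against replicating virus would be separate measurements.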